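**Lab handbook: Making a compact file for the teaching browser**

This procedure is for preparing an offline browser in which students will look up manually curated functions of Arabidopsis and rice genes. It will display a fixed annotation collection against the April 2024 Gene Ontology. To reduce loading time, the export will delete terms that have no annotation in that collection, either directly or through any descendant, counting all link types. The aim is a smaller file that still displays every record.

1. Use the planned deletion rule. Curated plant records disappear from this release when branches are cut for being barred from green plants, as happens to certain Arabidopsis root annotations. Here the records themselves determine what stays, so none can be lost.
2. Mark every annotated term and all its ancestors, because students need both the record and its path through the ontology.
3. Delete the unmarked terms, since nothing in the collection depends on them.
4. Export the file and load it into the browser. No review of organism restrictions is needed for this job.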